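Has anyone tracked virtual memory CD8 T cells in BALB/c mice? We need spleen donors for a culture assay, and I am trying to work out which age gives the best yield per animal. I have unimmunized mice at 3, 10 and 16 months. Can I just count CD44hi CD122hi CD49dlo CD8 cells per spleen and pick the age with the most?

Add anti-Ly49 (14B11) and rank donors by Ly49− cells within that gate, then sort only those. In C57BL/6 spleens, the gate includes plenty of Ly49+ regulatory T cells. Unlike virtual memory cells, they peak around 10–12 months and seem T-bet-independent, so the overcount depends on age and genotype. Your middle-aged donors could look misleadingly productive.

Ly49 receptors differ among strains, and results vary among labs, so validate this in BALB/c first. Check staining against NK and naive CD8 cells, and confirm that Helios is concentrated in the Ly49+ fraction.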